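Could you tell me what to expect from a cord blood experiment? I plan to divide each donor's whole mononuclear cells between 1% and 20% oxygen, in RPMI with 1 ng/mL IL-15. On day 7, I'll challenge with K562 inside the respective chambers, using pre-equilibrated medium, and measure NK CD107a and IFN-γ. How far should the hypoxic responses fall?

Reoxygenation would be the usual worry, but challenging inside the chambers takes care of that. I'm more concerned that you look only once, long after the treatment starts. Turnover and compensation continue while you wait, and can erase an early difference. When manganese is injected into mouse cortex for MRI tracing, some targets brighten within hours and fade by the next day, probably as clearance overtakes supply. Your harvest could be that late scan, with a changing normoxic control closing the gap, and you might conclude that newborn cells tolerate hypoxia.

They may not appear to fall at all. In adult PBMCs, both responses are suppressed on day 3, yet by day 7 degranulation is equal and IFN-γ is higher in hypoxia, while killing remains impaired. Probably the controls lose cytokine output as they divide. For cord blood this is only a suspicion, so pilot days 3 and 7 in a few donors, adding a division dye before seeding. Plot each arm separately, choose the flow harvest from those results, and measure target death on day 7.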